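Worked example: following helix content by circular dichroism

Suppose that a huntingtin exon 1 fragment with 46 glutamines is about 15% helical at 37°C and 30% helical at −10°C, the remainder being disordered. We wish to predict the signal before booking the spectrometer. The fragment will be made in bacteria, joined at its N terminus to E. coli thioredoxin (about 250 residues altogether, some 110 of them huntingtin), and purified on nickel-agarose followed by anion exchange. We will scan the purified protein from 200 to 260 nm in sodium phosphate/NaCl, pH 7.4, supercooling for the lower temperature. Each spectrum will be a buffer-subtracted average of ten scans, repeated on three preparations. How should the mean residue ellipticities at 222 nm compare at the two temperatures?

The ellipticity at 222 nm should be more negative at −10°C, by roughly 2,000 to 2,500 deg cm² dmol⁻¹ averaged over the whole fusion.

Cooling makes an extra 15% of the 110 huntingtin residues helical. That is about 16 residues, or 6.6% of the protein. Taking roughly −35,000 for a complete helix gives a change near −2,300. The total signal will not double, because thioredoxin contributes its own helices at both temperatures. Rough totals are −8,000 at 37°C and −10,000 at −10°C.

Could thioredoxin itself change enough to confuse this comparison? It would have to gain or lose a substantial part of its structure. However, E. coli thioredoxin melts at around 85°C and is too stable to cold-denature appreciably at −10°C in this buffer. Its signal should drift only slightly, making it a nearly constant background.

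We can therefore expect a clearly deeper 222 nm band in the cold, readily measured with this averaging and attributable mainly to the extra helix in huntingtin.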